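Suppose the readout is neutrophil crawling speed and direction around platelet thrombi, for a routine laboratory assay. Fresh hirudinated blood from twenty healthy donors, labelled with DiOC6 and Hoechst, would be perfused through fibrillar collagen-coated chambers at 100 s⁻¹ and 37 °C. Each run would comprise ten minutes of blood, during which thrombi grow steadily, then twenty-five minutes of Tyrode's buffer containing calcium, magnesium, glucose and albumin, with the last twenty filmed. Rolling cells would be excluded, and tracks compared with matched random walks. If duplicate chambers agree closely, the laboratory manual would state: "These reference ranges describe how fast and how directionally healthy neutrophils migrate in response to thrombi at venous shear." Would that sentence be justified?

For this sentence to hold, I need the tracks to represent crawling neutrophils, the measurements to be repeatable, and the filmed conditions to match what a reader understands by thrombi at venous shear. Excluding rolling cells and checking nuclear shape largely address the first. Close duplicates would establish repeatability, though twenty donors give only provisional reference limits. Hirudin preserves divalent cations, and the buffer supplies them, so integrin-dependent crawling should be supported.

What are the cells responding to during filming? The thrombi grow steadily in blood, but filming starts five minutes after blood is replaced. By then the platelet supply has stopped. Newly recruited platelets provide fresh granule contents, including chemokine precursors, and flow carries soluble products away. I therefore expect the chemical stimulus to fade, even if the aggregates look unchanged. Bound chemokines and adhesive ligands may sustain crawling, but nothing stated shows that speed or direction stays as it was during growth. Plasma is also gone, and at the same 100 s⁻¹ the less viscous buffer exerts several times less shear stress.

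Could the controls rescue the wording? Random walks can show that movement is biased, but cannot show that the bias matches that around a growing thrombus. Duplicate chambers undergo the same washout, so they could agree closely while both record a waning response. Every filmed minute falls after the switch, which leaves me no observation linking the two states.

The assay can still serve as a standardized comparison, but I would not approve the sentence as written. I would write: "These provisional ranges describe the speed and directionality of neutrophils from twenty healthy donors crawling around preformed platelet thrombi, 5–25 minutes after hirudinated blood is replaced by Tyrode's buffer at 100 s⁻¹ and 37 °C. They may not represent migration during thrombus growth in blood."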